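A bump in averaged sequencing reads can look like a protein sitting on DNA. ChIP-seq counts fragments captured by an antibody, but some sites release extra DNA before capture, probably because they break up more easily. Dividing by reads from uncaptured material exposes this.

In a two-player game, nearly simultaneous button presses are scored as coordination. Yet people who merely react as fast as possible also press close together, so hurried pairs seem well attuned.

Both scores reward something besides the property they are named for.

Exercise.

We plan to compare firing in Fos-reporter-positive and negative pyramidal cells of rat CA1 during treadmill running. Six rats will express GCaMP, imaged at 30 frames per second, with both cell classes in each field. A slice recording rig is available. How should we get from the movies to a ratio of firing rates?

Solution. The classes will be compared through a proxy, and whichever yields more signal per event will seem to have more events. Fluorescence corresponds to reads or wins, and fluorescence per spike to DNA release or speed.

In mouse CA1 slices, Fos-induced cells give smaller transients per spike, despite similar kinetics and electrophysiology. If rats are alike, which needs checking, shared inference settings will probably undercount positive cells, and equal estimates will conceal higher or differently patterned firing.

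A game's rules can be rewritten, but a cell's yield must be measured, as in ChIP-seq. Patch neighbouring cells of both classes and image known numbers of triggered spikes, including bursts. Calculate g, the integrated signal per spike in positive cells divided by that in negative cells. If responses are roughly linear, divide the positive-to-negative ratio of integrated ΔF/F per second by g, propagating uncertainty across rats.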